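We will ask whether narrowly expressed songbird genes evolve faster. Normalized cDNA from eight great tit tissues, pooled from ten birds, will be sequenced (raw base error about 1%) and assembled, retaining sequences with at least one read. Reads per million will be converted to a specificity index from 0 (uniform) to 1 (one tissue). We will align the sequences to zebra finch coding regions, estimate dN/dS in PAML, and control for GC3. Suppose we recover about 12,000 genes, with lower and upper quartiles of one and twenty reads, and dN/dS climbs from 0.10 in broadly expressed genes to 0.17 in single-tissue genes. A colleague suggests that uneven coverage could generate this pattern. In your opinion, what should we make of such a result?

Normalization deliberately removes abundant cDNAs, so reads per million no longer track expression faithfully. It flattens real tissue differences and leaves sampling to decide much of the index. Retaining single reads compounds this: at least a quarter of the genes have one read and must score as single-tissue, whatever their true distribution. Only well-covered genes can appear broadly expressed.

Assembly then treats these classes differently. Twenty overlapping reads can outvote errors, whereas a single read keeps them all. Errors ignore the genetic code, adding about equally per site to dN and dS. Taking songbird dS as roughly 0.10, a true ratio of 0.10 implies dN of 0.010. Adding 1% error gives 0.020/0.110, or about 0.18, enough to explain the entire rise. Even if only half the errors survive as substitutions, the ratio reaches about 0.14. Controlling for GC3 corrects neither problem.

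The colleague's explanation is therefore sufficient, and the result would not show that narrowly expressed genes evolve faster, although they may. The test should be repeated using high-depth consensus or genomic sequence, with specificity measured from unnormalized libraries. Meanwhile, downsampling well-covered genes to one read and rerunning the pipeline would show how much of the trend coverage alone creates.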